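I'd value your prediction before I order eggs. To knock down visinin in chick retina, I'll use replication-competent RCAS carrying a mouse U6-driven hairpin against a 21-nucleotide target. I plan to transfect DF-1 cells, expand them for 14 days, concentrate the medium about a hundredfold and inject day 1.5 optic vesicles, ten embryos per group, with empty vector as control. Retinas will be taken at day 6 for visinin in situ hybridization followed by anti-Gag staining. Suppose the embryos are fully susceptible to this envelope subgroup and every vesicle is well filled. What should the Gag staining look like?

Because RCAS carries the hairpin in its own RNA, the guide could in principle attack viral genomes and messages. However, that copy of the target is folded into a stable stem, making it much less accessible than the site in visinin mRNA. Any loss of titre would also have to be severe to outweigh two weeks of spread in DF-1 cells, hundredfold concentration and over four days of replication in rapidly dividing retina. A modest delay is plausible, but absent infection is unlikely.

If the experiment misled you despite good controls, I would look instead at cassette loss during expansion. RCAS can delete inserts, and the shorter viruses may outgrow the original while making perfectly normal Gag. Neither Gag staining nor the empty vector would reveal that, and you might wrongly blame the target sequence for poor knockdown. Fourteen days allows some deletion, although takeover is not my expectation with such a small cassette and a stock started from plasmid. RT-PCR across the insert in your concentrated stock would check it. Either way, it wouldn't reduce Gag staining.

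I expect clear, widespread Gag staining at day 6, in broad radial patches spanning the retina and merging in the best-infected eyes, broadly like the empty vector. Some gaps and variation between embryos would be normal. Go ahead and order the eggs once the stock is titred, and judge knockdown from visinin within Gag-positive regions against matching regions of control retina.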